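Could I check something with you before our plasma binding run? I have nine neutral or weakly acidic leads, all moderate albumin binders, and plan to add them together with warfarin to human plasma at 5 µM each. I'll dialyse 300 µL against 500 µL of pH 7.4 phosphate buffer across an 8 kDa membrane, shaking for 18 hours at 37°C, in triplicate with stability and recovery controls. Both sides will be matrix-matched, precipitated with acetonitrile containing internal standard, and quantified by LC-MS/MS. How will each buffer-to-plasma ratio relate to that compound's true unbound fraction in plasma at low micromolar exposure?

Let's start with whether the pool could run out of binding sites. We have ten compounds at 5 µM, giving 50 µM against roughly 600 µM albumin. Even if all bind the same site, we occupy only about 8% of it, raising unbound fractions by at most about 9% in relative terms. A twofold error would need roughly 300 µM bound drug. The scarcer alpha-1-acid glycoprotein could saturate, but it mainly binds bases, and our leads bind albumin.

Next we compare time with drift. Small molecules usually equilibrate in roughly 4–8 hours with shaking, so 18 is ample. Meanwhile, water entering the plasma might dilute albumin by roughly 10–20%, raising the ratio by a similar proportion, and carbon dioxide loss can raise pH. These are usually modest effects, which final volumes, pH and a warfarin value near 1% unbound will check.

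The larger buffer volume draws drug out of the plasma, but because binding is nearly linear and we measure both sides at the end, the ratio is preserved.

With acceptable stability and recovery, each buffer-to-plasma ratio should therefore approximate that compound's true unbound fraction at low micromolar exposure, perhaps slightly high but within ordinary assay error. We can pool them as planned.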